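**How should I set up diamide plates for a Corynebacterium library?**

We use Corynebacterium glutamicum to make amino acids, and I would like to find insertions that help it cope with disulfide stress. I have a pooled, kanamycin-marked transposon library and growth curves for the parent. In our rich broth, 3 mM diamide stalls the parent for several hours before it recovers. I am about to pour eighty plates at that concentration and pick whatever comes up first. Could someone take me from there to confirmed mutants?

**Best answer**

Hold off on pouring, because 3 mM could leave all eighty plates blank. Diamide can prevent colony formation far below a dose that only delays a broth culture. The likely reason is that it is used up as it reacts with thiols. A crowded culture clears it together, while a lone cell on agar keeps receiving more by diffusion.

1. Center a plate pilot on a tenth of your broth dose, trying 0, 75, 150, 300, 450 and 600 µM. Keep the steps close, since half the right dose can admit poorly tolerant satellites and double can stop everything. That ratio rests on a single heat-shocked Bacillus subtilis strain, so extend the series if your organism needs it.
2. Use fresh plates, as heat and light degrade diamide. Apply the pretreatment, antibiotic and inoculum intended for the screen.
3. Choose the dose giving discrete colonies without satellites at about 40 hours, allowing for your strain's growth rate. If only the diamide-free control grows, go lower. Extra incubation invites spontaneous mutants.
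4. Count colony-forming units (CFU) on kanamycin alone. Cells screened equals CFU/mL × mL per plate × number of plates, which is an upper bound on independent insertions because some cells are siblings. Let the pilot's yield set your plate number.
5. Run the screen, picking at about 16, 24 and 40 hours onto kanamycin plates without diamide.
6. Retest every pick, expecting most to resemble the parent. Add 10 µL of overnight culture to 200 µL of broth with 3 mM diamide, keep starting densities equal, and record time to OD600 0.5 over 30 hours.
7. Include at least three parental wells per plate. Keep mutants more than one standard deviation faster than the parental mean, ranked by mutant time divided by parental time.
8. Map the insertions and test clean deletions at several doses, since the order can change.

Amino acid yield and tolerance to other oxidants will need their own tests.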